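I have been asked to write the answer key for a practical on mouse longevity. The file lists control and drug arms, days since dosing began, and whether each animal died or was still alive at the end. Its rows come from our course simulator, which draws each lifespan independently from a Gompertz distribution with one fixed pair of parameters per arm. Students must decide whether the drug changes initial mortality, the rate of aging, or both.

With live mice, I would hold back from answering on one cohort. Food, housing and the mix of frail and robust animals can shift the timing of deaths, moving a benefit between baseline and slope in ways that one cohort's intervals do not cover.

These rows, though, are independent draws from fixed distributions of exactly the form being fitted. Another run would differ only through sampling error. The two estimates will still be correlated, but their standard errors already allow for that. The ordinary fit and its ordinary reading are appropriate.

1. I'll check that times are positive, that deaths are coded 1 and survivors 0, and that control is the reference arm.

2. I'll draw Kaplan–Meier curves so that students can see the survival difference.

3. With flexsurv loaded in R, I'll run `flexsurvreg(Surv(t, event) ~ drug, anc = list(shape = ~drug), data = d, dist = "gompertz")`. I'll confirm convergence and overlay the fitted curves to catch coding mistakes.

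4. I'll read the drug coefficient on the rate as Δlog(a), exponentiating it to get the ratio of initial hazards. The drug coefficient on the shape is Δb, the change in the rate of aging. Each coefficient gets a 95% interval of its estimate ± 1.96 standard errors.

5. I'll tabulate a and the mortality doubling time, ln(2)/b, for both arms, with intervals.

6. I'll conclude that aging is slower if the interval for Δb lies below zero, that initial mortality is lower if the interval for Δlog(a) does, and that both changed if both do. An interval above zero indicates the reverse effect. Where an interval spans zero, the key will say that no change was detected and note how large a change remains plausible.

That answer can go straight into the key with the usual allowance for sampling error. It needs no second cohort.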